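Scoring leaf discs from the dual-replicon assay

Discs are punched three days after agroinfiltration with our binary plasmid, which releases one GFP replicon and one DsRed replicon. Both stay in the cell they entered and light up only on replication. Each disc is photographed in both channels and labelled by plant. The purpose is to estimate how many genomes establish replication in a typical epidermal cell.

1. Tally green-only (G), red-only (R) and two-colour (B) cells per plant, because replicons delivered together can still establish unequally.

2. Compute λg = ln(1 + B/R) and λr = ln(1 + B/G). This gives each colour its own Poisson mean.

3. Record their sum, λ, as founders per cell and λg/λ as green's share. Resample plants for intervals, since shares vary between repeats.

4. Never convert the two-colour percentage alone. Skewed shares reduce overlap just as fewer founders would, so presuming an even split can lose up to about half the true number.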